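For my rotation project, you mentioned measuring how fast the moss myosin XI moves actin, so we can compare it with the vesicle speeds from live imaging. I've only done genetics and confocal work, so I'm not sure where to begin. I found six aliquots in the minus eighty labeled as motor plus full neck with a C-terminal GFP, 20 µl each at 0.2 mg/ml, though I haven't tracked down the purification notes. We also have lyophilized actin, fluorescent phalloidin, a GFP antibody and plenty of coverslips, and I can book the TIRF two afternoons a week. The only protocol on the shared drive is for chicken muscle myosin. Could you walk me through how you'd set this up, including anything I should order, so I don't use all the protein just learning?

I'd use a gliding assay, anchoring the motor through its GFP. One aliquot should supply several chambers, but practice first with muscle myosin if available.

Order nitrocellulose, BSA, ATP, DTT, glucose, glucose oxidase, catalase and calmodulin. The neck needs light chains, so keep looking for the purification notes to see which were included. Try calmodulin even if they list only another chain, since it can wash off during purification while tighter binders stay on.

Polymerize the actin, label it with equimolar phalloidin overnight, and refrigerate it in the dark. For buffer, use 25 mM imidazole pH 7.4, 25 mM KCl, 4 mM MgCl2, 1 mM EGTA and 5 mM DTT. Include about 5 µM calmodulin from the motor dilution onward.

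Make 10 µl chambers from slides, double-sided tape and coverslips coated with 0.1% nitrocellulose, then load them in this order:

- Incubate with GFP antibody at 50 to 100 µg/ml for five minutes.
- Block with 1 mg/ml BSA for five minutes.
- Add motor for three minutes, then wash with three chamber volumes. Try 1:5, 1:10 and 1:20 dilutions, which together use under 5 µl.
- Add 20 nM labeled actin for one minute, wash, and check that filaments have bound.
- Add 2 mM ATP with 3 mg/ml glucose, 0.1 mg/ml glucose oxidase and 0.02 mg/ml catalase.

Start at 10 frames per second, since myosin XI can move several microns per second. Track about 30 smoothly moving filaments per chamber in Fiji, at the temperature used for your live imaging. Keep the thawed aliquot on ice and book consecutive afternoons if possible.

If nothing binds, try more motor and check that the antibody recognizes native GFP. If filaments bind but stall, block dead heads with 1 µM sheared unlabeled actin, then wash with ATP and plain buffer before adding labeled actin. If movement stays slow, compare 0, 1, 5 and 10 µM calmodulin. Rising speed suggests vacant neck sites, so work where it levels off. Test any other light chain with and without calmodulin before adding it routinely, since an excess may compete for calmodulin's sites and slow the motor.

Budget two aliquots for optimizing, three for measurements and one spare. Gliding and vesicle speeds needn't match exactly, because load, motor number and ionic conditions differ in cells.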